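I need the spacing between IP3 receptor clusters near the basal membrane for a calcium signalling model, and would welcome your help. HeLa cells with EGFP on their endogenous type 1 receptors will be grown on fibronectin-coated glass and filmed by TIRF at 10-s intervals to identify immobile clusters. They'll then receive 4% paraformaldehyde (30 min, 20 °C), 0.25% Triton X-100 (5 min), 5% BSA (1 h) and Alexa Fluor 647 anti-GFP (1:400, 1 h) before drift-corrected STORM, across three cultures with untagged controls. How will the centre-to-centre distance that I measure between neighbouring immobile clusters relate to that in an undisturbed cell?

I'm comparing a fixed, permeabilised, antibody-labelled cell with a living one, so I want to know which of those differences could move a cluster's centre. Paraformaldehyde does not immobilise membrane proteins instantly, it can distort the reticulum, and antibodies can draw incompletely fixed molecules together. That could alter a cluster's apparent size or internal arrangement by roughly tens of nanometres. But these clusters are selected for being anchored already, and those distinguishable by live TIRF are hundreds of nanometres to micrometres apart. Changing a 1 µm spacing by 20% would take 200 nm of relative movement, which seems unlikely for tethered structures beside adherent membrane.

Would the smaller errors really cancel? The tag and antibody displace each label by roughly 10 to 20 nm, but in varied directions, so they broaden a cluster while barely shifting its centre. Shrinkage would not cancel, although in hydrated cells attached to glass I would expect only a few percent. The live film also lets me check that directly, by comparing the same pairs before and after processing.

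I also wonder whether I am comparing the same population. Fixation stops mobile clusters too, and counting every STORM cluster would shorten the nearest-neighbour distance. Your film supplies the identities, though, so registering it to the STORM image and keeping only the previously immobile clusters deals with that.

I therefore expect your measured centre-to-centre distance to match the undisturbed spacing closely, to within roughly a few tens of nanometres or a few percent, with no fixation correction needed. I would fix promptly after the last frame, confirm the match in the overlay, and give the model the full distribution of distances, described as lateral spacing between immobile type 1 receptor clusters within the TIRF field.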